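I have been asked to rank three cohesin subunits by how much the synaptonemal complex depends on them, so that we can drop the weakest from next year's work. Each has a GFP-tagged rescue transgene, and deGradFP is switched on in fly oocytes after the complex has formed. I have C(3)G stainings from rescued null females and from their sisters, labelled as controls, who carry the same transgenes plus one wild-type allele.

The ranking depends on what I subtract, and these sisters also lose protein. I know that null/+ flies can be normal, but they build the complex from subunits that stay intact. The sisters build tagged subunits in and then have them destroyed. With cohesin, that can give roughly half the full phenotype. If the hidden share differs among subunits, even my order could be wrong. I need a baseline in which nothing is destroyed.

1. I will keep females whose only source of the subunit is tagged as the full-loss group.
2. I will collect negative controls with the same target genotype but no degrader, using a parent heterozygous for the degrader or a parallel cross. This matters most.
3. I will relabel the existing sisters as partial loss and give them their own uninduced controls.
4. I will test toxicity by expressing the degrader in flies with only wild-type protein, and dosage in uninduced null/+ flies. Both should agree with the negative controls.
5. I will confirm normal assembly, then stage egg chambers by size in equatorial sections. In about 30 ovarioles per genotype, I will record when C(3)G becomes nucleoplasmic with only dots on chromatin, since centromeric patches persist.
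6. I will compare each induced group with its uninduced control by a Mann-Whitney test, and rank subunits by the uninduced stage minus the full-loss stage.
7. Before we drop anything, I will seek confirmation with TEV cleavage at two positions. A heterozygous phenotype that appears with degradation too is unlikely to come from poisonous fragments.

The evidence for this concern comes from transgenic Rad21 in oocytes, and other labs' results are mixed. Step 3 lets me check it for each of our subunits. The ranking will wait for those flies.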